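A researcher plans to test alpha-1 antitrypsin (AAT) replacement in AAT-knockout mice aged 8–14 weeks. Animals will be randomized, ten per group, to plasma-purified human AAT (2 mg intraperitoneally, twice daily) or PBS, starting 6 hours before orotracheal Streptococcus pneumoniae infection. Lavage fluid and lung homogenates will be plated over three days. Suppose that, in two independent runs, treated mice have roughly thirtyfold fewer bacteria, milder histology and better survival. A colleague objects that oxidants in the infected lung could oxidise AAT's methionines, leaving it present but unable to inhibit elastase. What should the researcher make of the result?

I'll follow the AAT from the syringe. Each 2 mg dose passes from the peritoneum into lymph and blood, giving plasma levels of very roughly 1 mg/mL, which build with repeated dosing. Some stays in other tissues or is cleared, and some reaches the alveoli, increasingly so as infection makes the vessels leak. Three days is too short for antibodies against the human protein to remove much.

In the lung, a molecule can bind elastase, be cleaved or be oxidised. The colleague's chemistry is sound: neutrophil oxidants, and peroxide from pneumococci themselves, can oxidise the reactive-loop methionine and greatly slow elastase inhibition. But this should be most intense close to activated cells, while fresh protein keeps arriving from plasma and is topped up every twelve hours. To abolish inhibition, oxidation would have to consume nearly all of that supply, and partial loss is much more likely. It would also tend to shrink the benefit, so it cannot explain away a thirtyfold improvement. At most, it raises the question of whether AAT protects through some other activity.

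Next I follow the bacteria to the plate. Could treatment merely move them out of the sampled fraction, or clump them into fewer colonies? Plating both lavage and homogenate covers redistribution within the lung, and a counting artefact would not improve histology or survival. Earlier deaths among controls would remove their heaviest infections, again understating the difference.

I would accept the result: human AAT replacement lowers pneumococcal burden and protects these knockout mice, whatever fraction becomes oxidised. The objection matters only for the further claim that elastase inhibition is the mechanism. For that, the researcher could measure free elastase activity and AAT–elastase complexes in lavage, and compare native with deliberately oxidised AAT. The protective effect can be reported without waiting for those experiments.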